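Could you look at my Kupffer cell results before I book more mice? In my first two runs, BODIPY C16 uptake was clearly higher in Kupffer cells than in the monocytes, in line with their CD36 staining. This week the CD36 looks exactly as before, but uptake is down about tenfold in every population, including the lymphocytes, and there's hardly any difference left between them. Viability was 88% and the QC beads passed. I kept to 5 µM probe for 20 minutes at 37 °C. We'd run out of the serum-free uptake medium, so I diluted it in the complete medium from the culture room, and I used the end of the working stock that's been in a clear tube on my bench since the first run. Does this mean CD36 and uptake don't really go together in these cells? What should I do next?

No, this looks like an assay problem, and your first two runs still stand. A tenfold drop in everything, lymphocytes included, with unchanged CD36 points to the probe or how it was delivered.

- The complete medium is the likeliest cause. Serum albumin binds BODIPY C16 and sharply reduces the free probe available. Go back to your original serum-free medium, or use HBSS, matching any BSA it contained.
- The bench stock may have contributed through bleaching, precipitation or sticking to the tube. Replace it, and keep single-use DMSO aliquots dark at -20 °C.

Before booking mice, use spare splenocytes or a cell line to compare fresh and old probe, each in serum-free and complete medium, at your usual 5 µM for 20 minutes. Include a no-probe tube, and wash the cells free of serum first. If the old stock is gone, the two media alone will do. Should fresh probe in serum-free medium still look dim, compare the detector gain and compensation with your earlier runs, then try a new vial.

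Once the signal is back, repeat the liver experiment and record this week's run as a technical failure. Bear in mind that Kupffer cells are larger and more autofluorescent, so subtract each population's own background. Showing that CD36 actually drives the uptake would take a knockout or inhibitor comparison.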